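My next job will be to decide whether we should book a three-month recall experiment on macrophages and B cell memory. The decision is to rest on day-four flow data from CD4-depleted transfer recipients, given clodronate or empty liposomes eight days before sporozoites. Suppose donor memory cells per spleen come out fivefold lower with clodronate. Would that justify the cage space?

I can't tell until I know what the other B cells are doing. Clodronate given this way can strip down the whole splenic pool in these mice, with memory and germinal centre cells roughly keeping their share and plasmablasts losing theirs. If total B cells were also fivefold down, I would have no sign of a specific memory defect.

I shouldn't presume that loss, given how results vary between labs. I'll ask for beads in every sample and put lymphocyte and B cell totals at the top of my report. If they're low, my number becomes 100 × donor memory cells ÷ total B cells, mouse by mouse.

That division could mask a defect if the small pool comes from failed recruitment, so I'd also want similar donor frequencies in three or four unimmunized recipients per treatment. Even then, a normal share on day four without CD4 help wouldn't certify mature memory. It would only remove this particular argument for the experiment.

If donor cells track the pool, I'll recommend the cages only if memory falls further than it does.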